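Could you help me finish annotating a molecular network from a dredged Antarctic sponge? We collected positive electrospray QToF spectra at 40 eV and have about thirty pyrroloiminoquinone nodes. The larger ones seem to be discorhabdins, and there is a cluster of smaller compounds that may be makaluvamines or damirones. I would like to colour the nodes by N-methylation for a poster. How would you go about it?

The natural first move is to colour every node that loses •CH₃ or CH₄. That would colour too many, because this core can yield both without a methyl substituent, seemingly by rearranging. No reliable intensity cutoff is known either.

Start by correcting mass bias with known compounds and assigning formulas. Group the nodes using m/z 249–251 for discorhabdins, HCN and CH₃NO losses for unbranched makaluvamines, and CO losses for the small damirones.

Within each group, seek a 14.0157 Da increase over the unmethylated parent in both precursor and core fragments, such as 188.0818 becoming 202.0975 in makaluvamines. Allow 77.9105 Da per retained bromine, and remember that O-methyl, S-methyl or side-chain remnants also add carbon.

Use one colour for putative N-methyl nodes supported by those shifts or a reference spectrum, another for those similarly supported as unmethylated, and grey for the rest. Expect many grey discorhabdins, since they have no established N-methyl marker.

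The scheme is provisional and does not locate the methyl. Before printing, check that it separates authentic N-methylated makaluvamine A from methyl-free I.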